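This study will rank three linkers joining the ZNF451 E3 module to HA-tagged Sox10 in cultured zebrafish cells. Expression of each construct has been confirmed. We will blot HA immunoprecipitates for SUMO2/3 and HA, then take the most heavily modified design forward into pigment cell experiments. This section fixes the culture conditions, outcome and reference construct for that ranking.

Linkers will be ranked by SUMO2/3 signal divided by HA signal in cultures given no proteasome inhibitor. Although intended to protect conjugates, MG132 can suppress module-driven modification, probably by exhausting free SUMO2/3. The inactive reference will have both SUMO-interacting motifs mutated, as single mutants may stay active in cells.

Because reports on MG132 are few and conflicting, we will separately measure this ratio, total fusion and free SUMO2/3 with and without it. We will introduce the drug only if it reproducibly strengthens the signal.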